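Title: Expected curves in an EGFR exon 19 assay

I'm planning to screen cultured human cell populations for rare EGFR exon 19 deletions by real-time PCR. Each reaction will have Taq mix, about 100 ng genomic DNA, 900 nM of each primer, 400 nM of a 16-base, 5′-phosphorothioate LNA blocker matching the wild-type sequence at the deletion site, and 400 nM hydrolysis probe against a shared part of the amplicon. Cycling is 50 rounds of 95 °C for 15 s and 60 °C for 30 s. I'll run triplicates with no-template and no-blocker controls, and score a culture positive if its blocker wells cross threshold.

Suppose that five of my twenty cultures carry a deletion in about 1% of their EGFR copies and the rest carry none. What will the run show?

The detail that stands out is scoring any threshold crossing within 50 cycles as positive. An LNA blocker slows wild-type amplification but seldom abolishes it, and your probe reports wild-type and deleted products alike.

Is there enough room for that leakage to appear? Your 100 ng contains roughly 30,000 EGFR copies, so no-blocker wells should cross at around cycle 24–26. A 1% deletion supplies about 300 copies and should cross six or seven cycles later, at roughly 31–33. To keep negative cultures flat, the blocker would have to delay wild type by about 25 cycles. A useful delay of 10–15 cycles would still give curves at roughly 35–41. The phosphorothioate protects the blocker from Taq's nuclease activity, but does not make blocking complete.

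I would therefore expect the five deletion cultures to cross first, with many or all of the other fifteen following later. Your rule could call all twenty positive, even with clean no-template controls. The actual delay depends on your blocker and needs measuring.

Score each culture by ΔCq, the blocked value minus the unblocked value. Run replicates of known wild-type DNA at 100 ng, alongside 1% and 0.1% deletion mixtures, and set the cutoff safely below the wild-type ΔCq range. The five true positives should have a ΔCq near seven, and you can confirm them by sizing or sequencing the products.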